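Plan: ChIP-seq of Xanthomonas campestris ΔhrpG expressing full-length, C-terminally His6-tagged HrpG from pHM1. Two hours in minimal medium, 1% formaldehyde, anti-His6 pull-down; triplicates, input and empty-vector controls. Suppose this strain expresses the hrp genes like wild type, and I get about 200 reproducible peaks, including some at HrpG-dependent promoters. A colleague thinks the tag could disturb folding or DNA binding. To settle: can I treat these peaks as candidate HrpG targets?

The tag adds roughly 1 kDa to a protein of about 30 kDa. HrpG is an OmpR-family regulator with a C-terminal DNA-binding domain, so interference is a reasonable concern. However, tagged HrpG is the only HrpG in this strain, and it restores wild-type hrp expression, which requires folding, activation and promoter recognition. Extra protein could mask a modest loss of affinity, but that would mainly cost weak sites. To invalidate the list, the tag would have to create a new specificity while preserving the normal one, which is unlikely.

Plasmid expression could also fill sites that native HrpG seldom occupies. In a cell of roughly one femtolitre, 100 molecules correspond to about 0.2 µM and 1,000 to about 2 µM. Across such a range, strong sites could saturate while weak sites continue to fill, so normal hrp output does not prove normal occupancy everywhere. Since pHM1 is a low-copy vector, a moderate excess and a tail of weak additional peaks are more likely than indiscriminate binding. Two hundred peaks of roughly 300 bp cover about 60 kb, or 1% of a 5 Mb genome, which is consistent with selective binding.

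Background recovery is the remaining concern. Input accounts for DNA abundance and shearing bias, and the empty vector accounts for antibody binding to native histidine-rich proteins. Genes transcribed heavily only when HrpG is present could still give some nonspecific signal, but this would tend to spread over kilobases of coding sequence, compared with a few hundred bases for a promoter peak.

The peaks enriched over both controls can therefore be treated as candidate HrpG targets, and the complementation adequately answers the colleague's objection. Sharp promoter peaks near HrpG-dependent genes deserve priority. Calling any one a directly regulated target would need further evidence, such as loss of regulation when its binding site is mutated.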